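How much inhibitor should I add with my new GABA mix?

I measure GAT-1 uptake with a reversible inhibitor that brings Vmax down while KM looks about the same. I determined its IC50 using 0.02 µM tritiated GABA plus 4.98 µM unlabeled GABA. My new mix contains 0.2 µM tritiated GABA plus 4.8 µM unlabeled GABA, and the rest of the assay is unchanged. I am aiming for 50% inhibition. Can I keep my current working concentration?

A transporter's distribution among conformations depends on total substrate, whether labeled or not. Both your mixes add up to 5 µM GABA, so yes, keep dosing at your measured IC50.

You would have reason to remeasure if total GABA climbed from well below KM to well above it. That can enrich inward-facing carriers and make a seemingly noncompetitive blocker stronger than expected. Swapping cold GABA for hot causes no such redistribution. Just update the specific activity when converting counts to uptake, and normalize to vehicle wells containing the new mix.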